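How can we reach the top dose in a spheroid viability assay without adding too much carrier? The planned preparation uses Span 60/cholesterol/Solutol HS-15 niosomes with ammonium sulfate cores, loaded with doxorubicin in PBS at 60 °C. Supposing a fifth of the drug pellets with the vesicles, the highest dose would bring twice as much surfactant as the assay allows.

Fix the loading before changing the doses. Heat lowers entrapment in these niosomes, likely through loss of the gradient. Incubate for one hour at room temperature in 0.1 M Tris, pH 9.0, and expect over half to pellet.

Tris gives about double the unheated PBS value, but much of its uptake occurs without a gradient and may be bound or precipitated drug. Run no-gradient and vesicle-free controls, since precipitate would inflate your apparent payload. Then recalculate the carrier needed from the new batch, without counting precipitate as encapsulated dose.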